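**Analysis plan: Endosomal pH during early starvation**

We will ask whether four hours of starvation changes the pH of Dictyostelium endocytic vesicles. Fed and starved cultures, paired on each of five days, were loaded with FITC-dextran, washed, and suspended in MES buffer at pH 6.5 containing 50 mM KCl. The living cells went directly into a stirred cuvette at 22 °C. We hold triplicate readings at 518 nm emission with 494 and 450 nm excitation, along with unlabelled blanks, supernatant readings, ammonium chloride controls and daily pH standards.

The KCl would deserve attention if we were isolating vesicles. Once released from Dictyostelium, they can aggregate and alkalinize in more than about 25 mM monovalent ions, probably because cold pumps without ATP cannot offset cation exchange. Support for that effect is mixed, and anyone isolating vesicles should check it against a low-salt sucrose buffer. Our readings, however, come from living cells. Their vesicles remain in cytosol, with ATP, at a normal temperature. We will therefore use the standard ratio analysis, with no buffer change or repeat preparation.

1. Subtract the matching unlabelled-cell blank at each excitation wavelength.
2. Subtract any extracellular dye signal, estimated from the background-corrected supernatant readings.
3. Calculate R = corrected F494 / corrected F450 for every reading. The ratio largely cancels differences in the amount of dextran taken up.
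4. Fit a sigmoid curve of R against pH to each day's standards, and use it to convert that day's samples. Flag values outside the standards or on the flat acidic end, where fluorescein discriminates poorly.
5. Confirm that ammonium chloride raised the ratio, as expected for dye in acidic compartments. Investigate any day on which it did not before comparing the groups.
6. Average the triplicates to obtain one pH per condition per day. The independent unit is the day's pair of cultures.
7. Calculate d = starved pH − fed pH for each day, and plot all five pairs.
8. Report the mean difference with its 95% confidence interval, mean(d) ± 2.776 × SD(d)/√5, and a two-sided paired t test.
9. Repeat the calculation without flagged pairs, adjusting the degrees of freedom, and state whether the conclusion changes.

We will describe the outcome as a fluorescence-weighted estimate across all labelled compartments, since a cuvette reading cannot resolve individual endosomes.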